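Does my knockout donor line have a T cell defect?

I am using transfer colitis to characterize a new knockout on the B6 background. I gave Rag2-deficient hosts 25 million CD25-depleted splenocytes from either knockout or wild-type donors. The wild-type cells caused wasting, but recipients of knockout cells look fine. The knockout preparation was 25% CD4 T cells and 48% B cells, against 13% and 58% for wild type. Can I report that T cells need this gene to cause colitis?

Best answer: You cannot yet, because cell dose alone could explain this. Multiply the total by each fraction. Your wild-type recipients got about 3.3 million CD4 cells, while the others got about 6.3 million, along with 12 million B cells.

It sounds as though extra T cells should strengthen your claim, and purified CD4 cells do remain colitogenic at that dose. Whole spleen behaves differently. Around 6 million conventional CD4 cells, with 10 million B cells and a trace of CD25−Foxp3+ cells, can regenerate enough regulation to prevent disease. Even wild-type splenocytes can become protective when doubled from 20 to 40 million.

Stain both preparations for CD4, CD25, Foxp3 and B220. Then repeat with 3 million CD4+CD25− cells per mouse for each genotype, preferably purified so that B cell numbers cannot differ. Check blood Foxp3 frequencies at two and four weeks, and score colons at four weeks, since weight gain can hide severe colitis.

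The threshold is only loosely established. Test it in your colony by adding a wild-type splenocyte group carrying 6 million CD4 cells.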